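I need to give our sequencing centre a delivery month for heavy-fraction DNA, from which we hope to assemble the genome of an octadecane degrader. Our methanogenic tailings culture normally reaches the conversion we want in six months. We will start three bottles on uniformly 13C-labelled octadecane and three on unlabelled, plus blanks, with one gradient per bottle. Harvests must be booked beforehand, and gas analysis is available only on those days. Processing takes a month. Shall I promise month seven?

Promise month twelve, with an option to move it to thirteen. Your assembly depends on recovering enough labelled DNA, and at six months there may be very little. Growth on fully labelled long-chain alkane can take roughly half as long again as usual, which ordinary isotope effects would never lead you to expect. The limited evidence comes from hexadecane, so for octadecane this is a likely risk that your own readings must confirm.

Book a separate harvest for every bottle. Put the labelled ones at about 6.3, 8.4 and 10.2 months, the first in case they keep pace. Put the unlabelled ones in a tighter group at 5.4, 6 and 6.9 months. Leave room for up to twelve months of incubation.

At each visit, divide blank-corrected methane by the theoretical 13.75 moles per mole of octadecane. Send DNA from the labelled bottle nearest your target, together with the control closest to it in conversion. Prioritise genomes enriched in heavy DNA over that control, and avoid relying on a plateaued bottle, where cross-feeders also carry label.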